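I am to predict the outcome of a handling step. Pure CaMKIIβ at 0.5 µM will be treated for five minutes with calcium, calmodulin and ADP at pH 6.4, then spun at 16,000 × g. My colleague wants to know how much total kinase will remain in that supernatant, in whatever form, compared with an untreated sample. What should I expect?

This force is the one customary for α, and a setting borrowed from an easier target can conceal a genuine response. Filaments chosen for a rat's paw, for example, can be too weak to make its chin withdraw. Likewise, β clusters largely escape this spin, probably because they are small or loose, and detecting them takes 100,000 × g.

But that produces an error only if I read an empty pellet as an absence of clustering. My colleague is asking what this particular spin leaves behind, and suspended clusters rightly count towards that total.

I expect most of the kinase to remain, with little extra loss after treatment. I will keep 16,000 × g, quantify both fractions, and report supernatant divided by supernatant plus pellet for each sample.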